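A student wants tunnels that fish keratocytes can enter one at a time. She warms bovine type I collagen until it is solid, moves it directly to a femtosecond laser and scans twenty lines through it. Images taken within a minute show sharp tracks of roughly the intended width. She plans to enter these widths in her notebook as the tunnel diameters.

**1. Do her images show the space that the cells will meet?**

No. The laser works by cavitation, so she is probably measuring bubbles, which last from tens of seconds to two hours. Newly gelled collagen tends to close when they collapse, perhaps because its network is still incompletely crosslinked. She could lose the tunnels entirely.

**2. What should she do differently?**

Above all, she should leave the set gel hydrated for about 24 hours before scanning. She should calibrate dose in equally old gel at her working depth, aiming initially for 8 µm. Once the bubbles have vanished, she should measure cross-sections by confocal reflectance and flow 0.5 µm fluorescent beads through the still cell-free tunnels.

**3. Can she assume that a day suits bovine collagen?**

She cannot, because that interval rests on qualitative evidence for rat-tail collagen at 4 mg/ml. She should scan the same pattern into her own gels at several ages, then adopt the youngest age at which gas-free tunnels consistently remain open and carry beads.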